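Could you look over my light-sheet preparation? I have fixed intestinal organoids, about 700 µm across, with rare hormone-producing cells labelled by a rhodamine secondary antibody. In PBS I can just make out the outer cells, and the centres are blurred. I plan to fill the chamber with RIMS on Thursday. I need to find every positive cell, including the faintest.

I would change the chamber medium. RIMS gets its refractive index from concentrated iohexol (Histodenz), which dims rhodamine and other xanthene dyes. The more iohexol there is, the less signal you get, so your organoids could turn transparent while the faintest cells disappear.

Try OPTIClear, which cuts iohexol to 32% and reaches an index of 1.47-1.48 using other solutes. For every 10 mL, dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water. Bring the pH to 7-8 with HCl and top up. Confirm that your chamber and objectives suit this liquid.

On Thursday, rock the washed organoids in at least three volumes for about six hours at 37 °C. Fill the chamber with the same medium, acquire promptly, and move them back to PBS afterwards.

Some dimming will remain, and the evidence comes mostly from dye tests and brain tissue. Beforehand, put spare organoids in each medium and compare outer and central cells against background at identical settings. Use the brighter medium that still resolves the centre.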